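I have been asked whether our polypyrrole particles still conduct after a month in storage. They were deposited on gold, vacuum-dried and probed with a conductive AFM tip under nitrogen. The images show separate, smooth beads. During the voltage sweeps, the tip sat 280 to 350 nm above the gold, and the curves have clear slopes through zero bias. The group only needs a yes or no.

The tip was at least 280 nm above the gold. Leakage can imitate conduction up to roughly 20 nm, though far less on some setups. Down there, I would trust slopes only above the height where insulating and conducting reference particles separate on our instrument. Labs disagree about that limit, so it needs checking locally for thin samples, but my smallest gap is over ten times larger. These are measured contact heights, too. I will fit dI/dV near zero as usual and report that the beads still conduct.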